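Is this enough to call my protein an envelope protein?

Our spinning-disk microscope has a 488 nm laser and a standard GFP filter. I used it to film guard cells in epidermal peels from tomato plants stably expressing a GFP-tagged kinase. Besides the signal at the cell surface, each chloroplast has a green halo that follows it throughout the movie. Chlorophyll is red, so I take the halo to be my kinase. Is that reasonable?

Not yet. Chloroplast autofluorescence can pass a GFP filter and form a halo, even though chlorophyll emits mainly red light. It would also follow the organelle. Take your peels to a microscope with lifetime imaging and compare the halo with cell-surface GFP and the chloroplast interior. GFP usually decays in 2–3 ns, and the background is usually faster. Alternatively, unmix spectra using GFP and untransformed guard cell chloroplasts as references. Claim the envelope only once the halo is identified as GFP, and until then call it possible autofluorescence.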